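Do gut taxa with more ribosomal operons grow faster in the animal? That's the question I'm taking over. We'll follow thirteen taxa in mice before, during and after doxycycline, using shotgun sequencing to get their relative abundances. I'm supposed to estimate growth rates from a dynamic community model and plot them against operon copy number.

The plot will only be as good as its growth axis. A log-ratio Lotka-Volterra fit assumes steady total load, and doxycycline may upset that. Under big swings, growth rates can stop tracking absolute-fit values altogether while interactions and drug effects still look fine. A single mouse antibiotic dataset is a narrow basis for that warning, but I can test it here.

I'll get flow cytometry counts per gram for each sample, divide by their mean, and compute the variance. Multiplying proportions by those scaled counts gives me the input for an absolute model. I'll fit both models with ridge, subtract the reference taxon's absolute growth rate from the others, and correlate the two sets. Then I'll rerun without each mouse and across growth and interaction penalties, watching for changed signs or ranks.

If the variance is close to 1 or beyond, I won't plot the log-ratio rates. That boundary is loose, so even below it, only rates that are stable and agree across models will go up against copy number.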